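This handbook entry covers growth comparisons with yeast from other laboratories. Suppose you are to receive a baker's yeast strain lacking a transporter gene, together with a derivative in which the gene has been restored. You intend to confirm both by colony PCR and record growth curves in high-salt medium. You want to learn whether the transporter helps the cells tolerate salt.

A growth difference between two strains reflects their entire genomes, including any changes nobody intended. Colony PCR examines one locus, and replicate cultures inherit whatever lies outside it. In herpes simplex virus 1 strain 17syn+ derivatives from a single source, a mutant and its repaired control can be correct at the target yet differ by about a dozen other protein-altering mutations. That number may not apply to yeast, but the logic is a reason to check.

1. Freeze both strains on arrival and limit subculturing, because propagation adds mutations and picking single colonies fixes existing variants.
2. Sequence the whole genomes of the stocks that will seed the growth curves. The sender's sequence of an ancestor cannot reveal later changes or a swapped tube.
3. Map both to the same reference, so that positions are comparable, and verify where the deletion and repair begin and end.
4. Tabulate substitutions, indels, large deletions and foreign DNA present in only one strain, because these might affect salt tolerance. Variants in both cannot by themselves explain a gap.
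5. Annotate coding effects, and divide supporting reads by total reads at each site. In a haploid strain, an intermediate frequency suggests a mixed stock. Flag unresolved repeats so that nobody mistakes them for matching sequence.
6. Call the strains matched when they share essentially all near-fixed variants away from the transporter gene. The restored strain is then a sound control.
7. For unmatched strains, test whether independent, sequenced deletants are salt-sensitive while several strains with the gene intact are not. Rebuilding and sequencing a pair from one clone is also workable, and neither option is established as better. The follow-up is worthwhile because a mismatch does not rule the transporter out.

Assign salt tolerance to the transporter only after the backgrounds match or independent deletants agree. Until then, present the curves and say that background mutations remain a possible cause.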